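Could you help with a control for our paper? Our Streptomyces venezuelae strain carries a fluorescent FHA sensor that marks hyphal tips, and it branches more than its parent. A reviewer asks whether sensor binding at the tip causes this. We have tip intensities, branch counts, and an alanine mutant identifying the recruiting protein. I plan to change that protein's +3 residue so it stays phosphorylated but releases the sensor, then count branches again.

Establish release before counting. A +3 mutant may keep recruiting the sensor, and unchanged branching would then wrongly suggest that binding is harmless.

Start by modeling the sensor with the entire phosphorylated tip protein and with a phosphoprotein that does not recruit it. Look for contacts outside the phosphopeptide that only your target makes. Mutate the target's side, the sensor's side, and both, borrowing sensor residues from a non-recruiting homolog.

Measure tip enrichment in these strains and your +3 mutant, using the alanine mutant as the baseline. Confirm normal phosphorylation and sensor abundance, and reject strains with bright aggregates. Release may be only partial, and support for such contacts is still slim.

Alongside this, try FHA domains with other peptide preferences. If all follow your protein, a plentiful or exposed phosphosite may be sustaining recruitment.

Finally, compare branching with measured recruitment in one medium. Include each target mutant without the sensor, since the mutations themselves could alter shape.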